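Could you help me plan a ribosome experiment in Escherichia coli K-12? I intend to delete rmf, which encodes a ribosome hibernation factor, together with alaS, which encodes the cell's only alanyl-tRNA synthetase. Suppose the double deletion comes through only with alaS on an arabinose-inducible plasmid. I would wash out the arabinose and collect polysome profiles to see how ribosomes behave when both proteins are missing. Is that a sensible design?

Yes, depletion suits this strain. Needing a plasmid during construction can mislead when it is the only evidence that cells need the gene. Vibrio cholerae O395 Δhnox ΔnosP, for example, is recovered only with an hnox plasmid, yet grows well after losing it.

Your plasmid, however, is the sole source of alanyl-tRNA synthetase. Cells cannot make proteins without charged alanine tRNA, whether or not they have rmf, so there is no living null to isolate.

1. Grow the strain with antibiotic and the lowest arabinose concentration that supports normal growth.
2. Wash exponential cells and divide them between media with and without arabinose.
3. Follow optical density, diluting as needed to avoid stationary phase while the existing enzyme is diluted out.
4. Measure remaining AlaS by immunoblot whenever you collect a polysome sample.
5. Treat an alaS depletion strain with intact rmf identically.

Go ahead with the washout, and compare the two strains at similar AlaS levels to find what Rmf contributes.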